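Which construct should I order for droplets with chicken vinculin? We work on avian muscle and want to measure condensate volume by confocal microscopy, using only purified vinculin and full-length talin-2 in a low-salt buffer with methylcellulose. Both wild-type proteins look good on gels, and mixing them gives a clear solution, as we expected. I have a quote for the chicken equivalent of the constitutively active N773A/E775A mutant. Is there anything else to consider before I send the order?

Best answer: Change three more residues before you pay. That double mutant loosens just one of the two attachments between vinculin's head and tail. With the other still fastened, expect virtually no condensation of closed talin-2.

The working human protein is full length and combines N773A/E775A with K944Q/R945Q/K1061Q in the tail. Align chicken against human, confirm that all five residues are conserved, and order the corresponding substitutions together. Don't economise by ordering only D1, which binds talin but makes no droplets.

Premix your new protein with dimeric talin-2, then dilute into your buffer, aiming for pH 7.5, 50 mM KCl and 0.25% methylcellulose (4000 cP). Allow for salt in the stocks. Start with 1 to 6 µM of each protein at equal molarity, and measure total droplet volume after an hour at room temperature.

This recipe rests on human vinculin in vitro, so transfer to chicken needs checking. Include the human fivefold mutant as a positive control. Adding the equivalent of A50I to your chicken mutant should eliminate droplets that depend on talin binding.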